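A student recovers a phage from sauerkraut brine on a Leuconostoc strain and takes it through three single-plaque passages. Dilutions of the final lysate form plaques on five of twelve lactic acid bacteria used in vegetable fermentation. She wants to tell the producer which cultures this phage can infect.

**What do the five positives describe?** They describe the lysate. Unrelated phages can survive three passages together, each contributing its own hosts.

**What should she check before crediting one phage?** She should sequence that lysate, assemble it de novo and inspect all well-covered contigs, then look for separate particle sizes by electron microscopy.

**How could she pair two genomes with two particle types?** Tape measure gene length roughly tracks tail length, so gene A / gene B should approximate tail A / tail B. The pairing is provisional and requires tails differing well beyond measurement scatter.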